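To learn how much polymer coats a batch of carbon nanotubes, chemists heat it in oxygen and record the weight lost. With some coatings, the tubes probably burn as well, at temperatures that bare tubes tolerate. Their carbon is booked as polymer, even after a bare-tube control is subtracted.

Cancer researchers meet a similar difficulty with calipers. A small tumour in a mouse's cheek sits within muscle, and the jaws span both. The volume comes out too large, and groups that look matched may not be. In both fields, a measurement accepts more than its label admits.

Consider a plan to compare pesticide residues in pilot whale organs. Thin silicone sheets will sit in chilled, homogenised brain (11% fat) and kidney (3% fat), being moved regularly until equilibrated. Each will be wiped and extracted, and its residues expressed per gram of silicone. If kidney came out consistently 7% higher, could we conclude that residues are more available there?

The calculation assumes that all the residue was held by one material, and any additional holder will push the answer up. Silicone soaks up a little fat, which carries pesticides at around twenty times the silicone's concentration. That fat corresponds to the burning tubes or the cheek muscle, and the apparent organ difference might be nothing more.

One might expect the fattier brain to suffer most, making the kidney excess safe. But uptake depends on the organ without tracking its fat content. The few data available indicate gains of about 0.3% in brain and 0.6% in kidney, which alone would produce roughly this result. Brain's membrane lipids may enter silicone less readily, though that is untested.

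The conclusion needs two microbalance readings per sheet: one beforehand, and one after wiping, rinsing with water and drying. Multiply that sheet's fractional gain by the pesticide's fat/silicone partition coefficient (roughly 23), add one, and divide its concentration by the result. Only a difference that survives should be attributed to the organs.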